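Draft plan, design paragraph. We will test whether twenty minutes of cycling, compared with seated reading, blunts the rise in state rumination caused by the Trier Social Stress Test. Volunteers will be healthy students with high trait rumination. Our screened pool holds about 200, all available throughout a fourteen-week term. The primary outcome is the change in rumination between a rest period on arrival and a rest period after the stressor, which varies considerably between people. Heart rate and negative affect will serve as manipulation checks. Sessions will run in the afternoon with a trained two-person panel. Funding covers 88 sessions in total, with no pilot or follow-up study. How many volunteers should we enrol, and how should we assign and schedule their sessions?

With 200 volunteers available and only 88 sessions, sessions are the limit. They will buy 44 people tested under both conditions or 88 tested once. Since people vary considerably, using each as their own control looks attractive, so let us see how much it buys.

Two groups of 44 can detect a difference of about 0.6 standard deviations with eighty percent power. A crossover improves on that only insofar as a person's response repeats between visits. Your outcome is already a change score, which removes much of the stable difference between people and contains the noise of two measurements. If responses correlate at 0.3 to 0.5, the crossover reduces the standard error by roughly fifteen to thirty percent.

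Now ask what a second visit does to the signal. The stress test draws its force partly from novelty and uncertainty. Returning volunteers know that the panel will be cold and that nothing bad follows. High ruminators may also arrive already brooding about it, raising their baseline. Both would shrink the rise that cycling is supposed to blunt.

If the second rise is a third to a half smaller, and the benefit shrinks proportionally, the average effect falls by about seventeen to twenty-five percent. That consumes roughly the whole gain. Counterbalancing cancels a simple order effect, but cannot restore a weakened response or remove any influence of first-visit cycling on how the stressor is remembered. A few weeks' gap is unlikely to erase that memory, and you have no pilot to find out.

The objections to single visits are manageable. You need fewer than half the pool, and six or seven afternoon sessions a week will fit the term. Chance differences between groups are already allowed for in the power calculation.

Enrol 88 volunteers for one session each, randomly assigning 44 to cycling and 44 to reading. Randomize in small, concealed blocks across the term so that examination pressure falls evenly, and adjust the analysis for arrival rumination. I am moderately confident that this is the better use of your only study, although a small benefit could still go undetected.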